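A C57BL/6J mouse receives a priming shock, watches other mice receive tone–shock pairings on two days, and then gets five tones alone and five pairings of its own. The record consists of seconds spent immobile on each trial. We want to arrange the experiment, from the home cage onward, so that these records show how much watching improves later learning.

Begin with F = 100 × seconds immobile ÷ seconds scored, taking 30 seconds for tones alone and 28 preshock seconds for pairings. The first paired shock follows the scoring of trial 6, so only trials 7–10 reflect direct acquisition.

For those trials, define the boost as B = F(observers) − F(controls), where equally primed and housed controls watch demonstrators that only hear tones. An unpaired group checks for nonassociative freezing.

One might expect isolation to raise B by increasing social interest. Yet isolation beginning just 24 hours before observation lowers F(observers). Unless controls fall equally, B shrinks, and subtraction cannot restore it.

It follows that housing must be settled beforehand. Keep observers in familiar groups of about four for two to four weeks, reunite them between sessions, and limit the solitary wait before testing to about 15 minutes.

The premise rests on sparse evidence, and whether controls also fall is unknown. To find out, run both conditions under both housing arrangements and test the interaction, B(grouped) − B(isolated).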